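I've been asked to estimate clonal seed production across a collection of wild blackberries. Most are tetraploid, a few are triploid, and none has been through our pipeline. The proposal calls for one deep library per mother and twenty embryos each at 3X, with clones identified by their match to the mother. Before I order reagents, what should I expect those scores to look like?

I'd expect clones to score high and sexual embryos lower, but I don't yet know what high means for each plant. Certain tetraploid apples match their own DNA so badly at low coverage that their clones would fail a cutoff set on relatives. Other tetraploids made with the same kit are fine, and the reason is unknown. I can't assume blackberries do this, or borrow the size of the drop, but one well-behaved tetraploid won't clear the collection.

So each mother gets two 3X libraries, ideally from separate extractions, prepared beside her embryos. That costs about a tenth more. I'll score them against her deep library at homozygous and heterozygous sites separately, then compare mothers before pooling.

Plants whose replicates sit with the rest will share fifth-percentile cutoffs. One low replicate means a repeat. Two mean checking the deep library's identity and the mapping and calling, then setting a separate baseline if the gap survives. Since that looser line could still sort embryos wrongly, I'll order the extra libraries now and reserve seed for flow cytometry.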